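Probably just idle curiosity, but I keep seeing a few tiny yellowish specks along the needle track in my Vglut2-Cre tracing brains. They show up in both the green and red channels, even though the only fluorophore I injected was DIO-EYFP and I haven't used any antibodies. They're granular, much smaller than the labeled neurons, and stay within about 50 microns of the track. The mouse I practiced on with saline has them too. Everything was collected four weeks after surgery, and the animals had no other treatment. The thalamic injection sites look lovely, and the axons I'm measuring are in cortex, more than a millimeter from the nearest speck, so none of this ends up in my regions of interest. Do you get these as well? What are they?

Those are almost certainly autofluorescent deposits in macrophages and microglia, and they're a very common sight along needle tracks. The needle causes a little bleeding and tissue damage, and the cells that clear it up retain lipofuscin-like granules, often alongside blood breakdown products. These can persist for months.

The pigment emits over a broad range of wavelengths, so it appears in both green and red and looks yellowish in the overlay. Your saline mouse shows that it has nothing to do with the virus or EYFP, and a few granules within 50 microns of the track are just what ordinary healing looks like at four weeks.

With your axons more than a millimeter away, there's nothing to fix, and you can carry on measuring as you are. The specks are even handy for finding the track when you document placement. If you ever wonder about a dot near an injection site, flip to the red channel, where real EYFP should be essentially dark.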